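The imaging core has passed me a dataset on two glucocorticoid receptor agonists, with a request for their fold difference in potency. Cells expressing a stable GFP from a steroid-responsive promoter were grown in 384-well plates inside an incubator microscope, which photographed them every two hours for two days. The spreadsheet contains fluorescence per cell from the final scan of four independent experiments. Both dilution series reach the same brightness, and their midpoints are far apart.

I should export the earlier scans and fit full curves at several times before quoting any fold difference. Stable GFP accumulates just as a secreted enzyme does, so a slow agonist's midpoint can keep sliding downward after a fast one's has nearly stopped. The final scan alone would hide that.

I will start with the earliest scan that defines both plateaus. If either curve runs off the dilution range, I will request a repeat with room for a hundredfold shift. For every usable scan I want R = EC50_B / EC50_A, and for each agonist I want S = EC50(first) / EC50(last). Testing log(S_A / S_B) against zero across the four experiments tells me whether R moves, and the intervening scans show whether it levels off.

For onset, I will ask for early staining of receptor entry into the nucleus at each compound's 48-hour EC80, remembering that a lag does not identify its cause.

Comparable shifts mean the core gets one number for that interval. Otherwise, they get R plotted against time, with no point singled out as the real potency.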